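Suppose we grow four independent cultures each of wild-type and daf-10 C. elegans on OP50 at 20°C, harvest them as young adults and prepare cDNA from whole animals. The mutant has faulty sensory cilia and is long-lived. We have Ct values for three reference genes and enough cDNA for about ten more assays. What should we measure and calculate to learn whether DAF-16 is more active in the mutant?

Each PCR cycle roughly doubles the product, so Ct falls by one when starting template doubles. With ΔCt = Ct(target) − mean Ct(references), log2 fold change is therefore L = ΔCt(wild type) − ΔCt(mutant).

DAF-16 raises some transcripts and lowers others, but the two classes need not respond together. In daf-10 young adults, expect L near zero for sod-3 and mtl-1, although longevity largely requires daf-16. Those reporters alone would give a false negative.

The signal lies mainly in repressed targets, where a two- to fivefold fall gives L between −1 and −2.3. Hence add dod-24, dod-17, C32H11.4 and ZK6.11, and average L separately within each class.

These transcripts also respond to bacteria and DAF-12. Discarding them would discard the signal, so hold food constant and isolate DAF-16's contribution by subtraction. Calculate L′ = ΔCt(daf-16 null) − ΔCt(daf-16; daf-10). Dependence requires L′ closer to zero than L, with a significant interaction in a two-way ANOVA on ΔCt. Repeat with a daf-12 null. These crosses are essential because the expected pattern rests mainly on one allele at one age.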